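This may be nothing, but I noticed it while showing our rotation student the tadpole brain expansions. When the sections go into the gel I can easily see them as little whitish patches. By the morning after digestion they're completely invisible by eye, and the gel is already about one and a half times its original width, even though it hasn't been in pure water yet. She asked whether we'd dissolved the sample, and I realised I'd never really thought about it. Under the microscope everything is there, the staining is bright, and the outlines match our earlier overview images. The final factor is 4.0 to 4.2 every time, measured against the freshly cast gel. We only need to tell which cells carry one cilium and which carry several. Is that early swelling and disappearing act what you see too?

Yes, both are normal, and your sample is fine. The sections look white because lipids and densely packed proteins scatter light. Detergent and protease remove or break up that material, leaving something that is mostly water and optically almost identical to the surrounding gel. So your student is partly right: much of the tissue has been dissolved, but the anchored labels remain in place on the polymer.

The early swelling happens because the gel is charged and takes up water even in digestion buffer, once the tissue no longer holds it back. Salt limits this, and about 1.5 times is typical. Washing in pure water removes the salt and lets the charges push the network out to full size. Since you measure against the freshly cast gel, your 4.0 to 4.2 already includes that first swelling.

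With bright staining, matching outlines and a reproducible factor, you have what you need to distinguish cells with one cilium from those with several, and there is nothing to change.

To make the invisible sections easier to find, photograph each gel before digestion and trim it to an asymmetric shape, which also tells you which side is up. Showing her a DAPI-stained gel at low magnification is a nice way to demonstrate that the brain is still there.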